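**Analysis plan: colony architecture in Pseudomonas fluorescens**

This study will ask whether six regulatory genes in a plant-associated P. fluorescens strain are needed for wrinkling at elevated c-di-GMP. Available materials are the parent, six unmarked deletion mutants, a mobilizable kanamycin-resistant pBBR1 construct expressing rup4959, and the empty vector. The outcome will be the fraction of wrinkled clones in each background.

**Delivery.** All strains will receive plasmids by overnight triparental filter mating with an E. coli donor and a pRK600 helper. Electroporation reportedly rearranges pBBR1-rup4959 in P. putida, and an inactive cyclase would mimic a regulatory defect despite continued resistance. That evidence is qualitative and concerns another species, so mating is an inexpensive precaution here.

**Controls.** We will select on 25 µg/mL kanamycin and 100 µg/mL nitrofurantoin, after confirming that our recipients tolerate nitrofurantoin and that no mating partner grows alone on the combination. The wild type must wrinkle with the construct and stay smooth with the empty vector.

**Scoring.** At least 50 exconjugants per background will be streaked and inspected by stereomicroscope after 48 hours at the strain's usual growth temperature. We will report proportions and retain every morphology.

**Interpretation.** Plasmids from smooth clones will be sequenced in full. Those clones will be grown without selection, confirmed plasmid-free and mated again, and another 50 exconjugants will be scored. Uniform wrinkling will suggest an earlier plasmid fault. A gene will be called necessary only if smoothness persists with an intact plasmid and complementation restores wrinkling.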